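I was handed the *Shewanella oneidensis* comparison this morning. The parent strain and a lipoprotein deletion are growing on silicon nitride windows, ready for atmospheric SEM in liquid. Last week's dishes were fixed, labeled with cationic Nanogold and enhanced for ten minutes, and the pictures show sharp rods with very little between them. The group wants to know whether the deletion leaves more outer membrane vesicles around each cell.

Those gaps may hold vesicles, which probably bind too little gold to show. I'll counterstain their membranes before counting. After enhancement and a cacodylate/calcium wash, I'll work in the hood, applying 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes), washing with water after each. I won't believe a low count until purified vesicles show up under the same treatment.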